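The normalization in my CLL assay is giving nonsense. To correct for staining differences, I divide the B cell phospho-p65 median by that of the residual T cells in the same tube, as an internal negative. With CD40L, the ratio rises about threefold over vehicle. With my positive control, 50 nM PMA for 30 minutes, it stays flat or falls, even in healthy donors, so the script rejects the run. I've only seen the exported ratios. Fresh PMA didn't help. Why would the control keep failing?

Your positive control is probably working, but PMA also activates NF-κB in the T cells you divide by. If they respond as strongly as the B cells, the ratio stays flat, and if they respond more, it falls. CD40L looks fine because it stimulates B cells while leaving T cells essentially untouched.

To confirm, open the existing FCS files and compare raw phospho-p65 medians for vehicle and PMA, separately in B and T cells. I expect both will rise, in which case you can recover the rejected runs by reanalysis.

Change the script to compare stimulated B cells with the same donor's vehicle B cells, using that calculation for CD40L too. Base the pass criterion on PMA over vehicle in a healthy donor, since a weak CLL response could be real biology. T cells remain a useful negative check in the CD40L tubes.

To control staining differences, use one antibody master mix, equal cell numbers and an aliquot of the same frozen reference donor in every run. If tube variation remains troublesome, barcode the fixed conditions and stain them together.

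If neither population rises, try 5, 15 and 30 minutes of PMA, adding fixative directly to the culture, because you may be past the phosphorylation peak.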